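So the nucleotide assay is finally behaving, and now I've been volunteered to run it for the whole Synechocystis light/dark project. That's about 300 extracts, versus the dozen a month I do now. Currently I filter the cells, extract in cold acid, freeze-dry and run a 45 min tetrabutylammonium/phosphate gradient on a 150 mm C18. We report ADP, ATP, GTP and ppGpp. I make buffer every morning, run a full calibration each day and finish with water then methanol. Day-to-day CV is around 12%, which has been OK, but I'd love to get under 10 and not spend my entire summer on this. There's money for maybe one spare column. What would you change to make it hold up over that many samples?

I'd dedicate a column to the project, run overnight and replace the daily methanol wash with EDTA. On C18, ppGpp can split and read low within a few dozen injections while ATP and GTP look acceptable, probably because accumulated metals bind its phosphates. At about 20 extracts a day plus controls, you need three to four working weeks of instrument time, so keep the gradient.

- If the column tolerates pH 8, wash with 20 mL of 5% acetonitrile, 20 to 30 mL of 50 mM EDTA (pH 8.0), then 30 mL of 5% acetonitrile, since strong solvent precipitates EDTA. Re-equilibrate until retention settles. Start at every 20 to 25 injections and adjust by ppGpp peak shape.
- Make buffer weekly, filter and refrigerate it, and use clean bottles. Idle at 0.1 mL/min between batches. Before longer breaks, flush with 10% methanol, then store in 70%.
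- Calibrate weekly from single-use frozen aliquots. Run a check standard containing ppGpp and a pooled extract every ten samples. For drift over 5%, check peak shape before recalibrating.
- Add an internal standard to the extraction acid to correct for losses. ITP is a candidate if it resolves and is absent from your extracts. Check ppGpp recovery separately by spiking.
- Spin reconstituted extracts, fit a guard and buy the matching spare column, or an anion-exchange column if ppGpp spiked at expected levels is unquantifiable despite washing.
- Keep the autosampler at 4°C, or load a few samples at a time. Randomize light and dark samples across batches.

First, compare six injections of one extract with six parallel extractions of one culture. If extraction dominates the scatter, standardize filtration time and time in acid, which degrades ppGpp. Either way, filter and quench under the culture's own lighting, because ATP shifts within seconds and dark samples are easily spoiled by room light.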